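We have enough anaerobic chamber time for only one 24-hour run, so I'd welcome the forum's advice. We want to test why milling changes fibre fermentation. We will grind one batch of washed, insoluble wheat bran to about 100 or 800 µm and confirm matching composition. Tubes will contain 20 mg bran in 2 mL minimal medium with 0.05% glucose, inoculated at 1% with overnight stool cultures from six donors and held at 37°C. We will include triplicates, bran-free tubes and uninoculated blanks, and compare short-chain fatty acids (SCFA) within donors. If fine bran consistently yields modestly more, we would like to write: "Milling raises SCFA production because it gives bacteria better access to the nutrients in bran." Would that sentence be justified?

The proposed sentence claims both that milling raises SCFA production and that nutrient access is the reason. The design supports the first claim well. One batch with matching composition excludes different starting material, within-donor comparisons handle inoculum differences, and blanks reveal acids released by the bran itself. Any soluble material freed by grinding would reasonably count as improved access.

The second claim requires that access be the only relevant thing milling changes. Yet reducing diameter eightfold gives roughly eight times the external surface for the same mass. That exposes more substrate, but it also provides more room for attachment, which can favour particular organisms and bring cross-feeding partners together, whether or not the surface is edible. Bran-free tubes cannot distinguish these effects, because they lack both the nutrients and the surface.

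Could a purely physical effect be large enough? Each tube contains 1 mg of glucose, enough for roughly 5 mM SCFA. That is small beside the potential yield of 20 mg of bran, but insoluble bran will probably ferment only partly in 24 hours, and the anticipated difference is modest. The glucose will probably be exhausted in every tube, which limits its contribution, but extra surface could still change which organisms grow on it, what they produce and how quickly they attack the bran. The stated facts do not exclude this, and consistency across donors would be expected under either explanation.

As designed, the experiment would therefore justify only "Milling increased SCFA production." Since the aim is to learn why and there is only one run, I recommend adding coarse bran supplemented with inert, non-fermentable particles of either 100 or 800 µm, each approximating the bran's particle volume. This takes 36 extra tubes. If fine inert particles reproduce the gain, access cannot be claimed as the cause. If they add little while fine bran still yields more, the authors can write that the results support improved nutrient access.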